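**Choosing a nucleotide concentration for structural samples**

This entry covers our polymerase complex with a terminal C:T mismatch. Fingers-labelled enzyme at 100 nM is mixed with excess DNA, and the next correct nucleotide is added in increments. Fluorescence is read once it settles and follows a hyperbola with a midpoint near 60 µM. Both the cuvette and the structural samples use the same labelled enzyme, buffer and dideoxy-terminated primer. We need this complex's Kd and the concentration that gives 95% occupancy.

The primer has no 3′-OH, so this curve records equilibrium binding with no incorporation. Midpoints become suspect when they come from product-formation rates, where a second, weakly bound nucleotide may speed chemistry and push half-saturation well above net Kd. There is no chemistry to accelerate here, and the standard analysis applies.

1. Correct the readings for dilution and inner-filter absorption, because both can distort the curve as nucleotide is added.

2. Fit F = F0 + ΔF[N]/(Kd + [N]), where [N] is nucleotide concentration. Enzyme is far below the midpoint, so added and free nucleotide are effectively equal.

3. Record the result as net Kd for the dideoxy complex, since it includes both docking and closure. The structural samples contain that same complex, so no extension kinetics are needed.

4. Provide free nucleotide at 19 times Kd, because occupancy equals [N]/(Kd + [N]). For a Kd of 60 µM, 1.2 mM is sufficient.

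5. Add one further equivalent of nucleotide per enzyme in concentrated samples, to replace what binding removes from solution.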